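Does testing a subject leave it unchanged for the next test? Fly researchers find seizure thresholds by delivering shocks of rising voltage. The early, weak shocks can apparently suppress later seizures, possibly by depleting synaptic vesicles, so susceptible flies look resistant. More generally, a response measured after earlier challenges may understate what a fresh subject would do.

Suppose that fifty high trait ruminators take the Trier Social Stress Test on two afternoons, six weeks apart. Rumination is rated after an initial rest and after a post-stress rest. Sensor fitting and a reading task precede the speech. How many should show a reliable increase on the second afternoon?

The first afternoon corresponds to the early shocks, so reusing its response rate will overpredict the second. The mechanism need not be shared, and in people it may be lost novelty.

Expect about twenty reliable increases initially, but only one or so on return, even with heart rate, stress and negative affect rising. About a third may finish reliably below baseline. That needn't mean reversal, since scores can fall before the speech.

1. Keep both resting ratings, and add one immediately before the stressor.
2. Divide each change by SD × √(2 × (1 − r)), using the baseline standard deviation and scale reliability. Hold this denominator constant across visits.
3. Count values above 1.96 and below −1.96 separately.
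4. Examine both baselines at each visit before reporting a failed or reversed response.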